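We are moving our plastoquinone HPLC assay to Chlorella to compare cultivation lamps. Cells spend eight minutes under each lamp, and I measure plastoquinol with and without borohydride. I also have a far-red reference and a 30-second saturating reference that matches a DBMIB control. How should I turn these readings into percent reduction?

Report the reduced fraction of total plastoquinone first: F = untreated signal/borohydride-treated signal. Your saturating reference may not be a maximum, even with DBMIB agreement. In Chlamydomonas, minutes of moderate light can exceed it, probably through exchange with stored plastoquinone. That may not hold in Chlorella, so check by following F from 30 seconds to eight minutes under your lamps. Give 100 × (F − F_ox)/(F_red − F_ox), using your own far-red and saturating values, only as a secondary index, and retain anything above 100%.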